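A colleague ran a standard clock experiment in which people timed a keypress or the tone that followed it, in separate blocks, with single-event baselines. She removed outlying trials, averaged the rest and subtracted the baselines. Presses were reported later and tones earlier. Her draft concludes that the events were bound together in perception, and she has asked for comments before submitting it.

The draft establishes only that reports shifted. Even in separate blocks, people may occasionally time the wrong event, pulling both means inward by about the error rate times the delay. That bias is systematic, so significance cannot exclude it.

I would restore the outliers, since trimming can miss these errors and discard real, intermittent binding. Next, express reports relative to the press and fix each person's normal densities, fA and fO, from their baselines, adding the delay for tones. These form the null model.

The essential addition is to fit (1 − p)fA + p·fO to each person's press reports and (1 − p)fO + p·fA to their tone reports, maximizing likelihood over one p. Also fit causal-inference models with a free causal prior. These draw the signals together according to their reliability, with the inferred probability of a causal link setting either how often or how far.

Compare AIC person by person, treating differences under about 2.5 as ties, because a minority can dominate a pooled fit. Decide beforehand to present results with and without those favoring false reports. Such a fit does not prove that they lack binding.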